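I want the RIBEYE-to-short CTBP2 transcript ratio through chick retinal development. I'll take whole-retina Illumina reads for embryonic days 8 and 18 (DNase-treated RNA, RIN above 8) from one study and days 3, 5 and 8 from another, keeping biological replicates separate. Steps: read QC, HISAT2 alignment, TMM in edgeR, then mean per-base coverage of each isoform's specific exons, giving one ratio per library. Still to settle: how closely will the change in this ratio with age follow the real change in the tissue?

Let's start with what cancels. We divide two coverages from the same library, so depth and the TMM factor drop out, while per-base averaging handles exon length.

Could differences between studies still masquerade as age? Library preparation can affect exons unequally through GC or 3′ bias, which TMM won't fix. But both isoforms' specific exons lie at the 5′ end of a shared transcript body, and the bias would need to differ severalfold to rival the rise we expect as ribbon synapses develop. We also have day 8 in both studies. We can therefore measure days 3 to 8 and days 8 to 18 within their own studies, using the overlap to reveal any offset, provided day 8 has enough RIBEYE reads.

Next, we look at the low end. Early RIBEYE will be scarce, so a few reads from unspliced CTBP2 RNA could raise its apparent baseline. That blurs the earliest ratios, but should be small beside the day 18 signal.

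So we should track the real whole-retina change well in direction and approximate size, most likely seeing a strong rise by day 18. We go ahead, plot both day 8 groups separately, and treat fold changes from near-zero values as rough.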